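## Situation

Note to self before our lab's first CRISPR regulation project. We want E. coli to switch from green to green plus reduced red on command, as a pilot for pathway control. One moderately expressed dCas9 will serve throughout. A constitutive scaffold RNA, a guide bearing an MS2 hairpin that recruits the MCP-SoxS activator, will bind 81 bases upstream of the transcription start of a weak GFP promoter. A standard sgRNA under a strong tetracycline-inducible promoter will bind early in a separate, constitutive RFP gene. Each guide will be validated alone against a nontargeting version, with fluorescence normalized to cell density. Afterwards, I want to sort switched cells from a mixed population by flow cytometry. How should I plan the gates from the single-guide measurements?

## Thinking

The easy approach would be to take the green boundary from the activation strain, take the red boundary from the repression strain, and sort where they overlap. That assumes each guide behaves the same with the other present, so let's see whether it would.

Could the repressing guide recruit the activator to RFP? It has no MS2 hairpin, so that seems unlikely. Could repression spread to GFP? The genes are separate, so I would drop that too. Density-normalized fluorescence won't translate into cytometer units, but running the same strains on the sorter would solve that.

What the guides do share is a moderate supply of dCas9. Before induction, the scaffold RNA has it mostly to itself. Afterwards, a strongly expressed sgRNA competes for that pool, and as the cells grow, the existing activation complexes are diluted and fewer replacements form. Since the GFP promoter is weak, most of the green signal depends on those complexes. Meanwhile the abundant sgRNA should capture enough dCas9 to repress well. Validating each guide alone cannot reveal this, because neither faces a competitor.

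Would timing rescue us? Existing GFP will linger, but so will RFP. We need several doublings for red to fade, and those same doublings would let green fall. Switched cells could therefore move diagonally toward lower red and lower green. A gate demanding the original brightness might discard them and favor cells that induced poorly. I think some green loss is likely, although its size depends on how limiting dCas9 really is, and results on this kind of competition differ between labs.

So I would not fix the gates from single-guide measurements. I would run the actual two-guide strain on the sorter, uninduced and across an induction time course, alongside a strain carrying the activating scaffold plus an inducible nontargeting sgRNA. Green loss in that control would point to competition. Then we draw the gate around the observed switched population at the chosen sorting time, using low red to select and a green threshold just above unactivated GFP.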